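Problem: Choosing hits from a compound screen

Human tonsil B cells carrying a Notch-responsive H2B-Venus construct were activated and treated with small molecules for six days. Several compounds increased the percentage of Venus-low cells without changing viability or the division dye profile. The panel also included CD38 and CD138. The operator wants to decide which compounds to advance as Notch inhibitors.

Among mouse B cells that have divided equally often, those nearer the plasma cell state are more frequently H2B-Venus-low. Apparently primed cells can even start dim with high Hes1. A compound favoring differentiation could therefore mimic an inhibitor.

Compare treated and vehicle wells within the same division peak and the same CD38/CD138 gate. If the difference vanishes, Venus alone cannot support the hit. Check HES1 and DTX1 soon after dosing, before differentiation shifts. The mouse evidence is correlative and from one line, so test for the trend in your human vehicle wells.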